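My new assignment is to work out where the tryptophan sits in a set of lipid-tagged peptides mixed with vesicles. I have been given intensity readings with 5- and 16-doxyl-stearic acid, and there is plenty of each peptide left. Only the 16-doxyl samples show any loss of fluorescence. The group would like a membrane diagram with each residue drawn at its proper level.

Measure water exposure before drawing anything. I will titrate acrylamide into each peptide with and without vesicles, excite at 290 nm, and obtain Ksv as the slope of unquenched over quenched intensity against acrylamide concentration. Burial should slash it. A loss of around a third can occur even without binding, so I need an untagged control.

Simply choosing the stronger doxyl quencher could put a surface residue 1–2 nm too deep. The 16-doxyl label probably snorkels to the interface, and real burial usually gives quenching by both. That explanation is unproven, so I will also verify probe incorporation.

Emission spectra provide my second test. I expect brightening and a blue shift for burial, and a maximum around 350 nm for exposure.

An exposed signal could also mean that nothing bound. I will therefore titrate peptide into di-8-ANEPPS-labeled vesicles and follow the 455/525 nm excitation ratio at 670 nm emission for saturable binding.

Accessible tryptophans on bound peptides go at or just above the headgroups. Until then, my caption will call surface placement a working model and say that depth was not determined.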